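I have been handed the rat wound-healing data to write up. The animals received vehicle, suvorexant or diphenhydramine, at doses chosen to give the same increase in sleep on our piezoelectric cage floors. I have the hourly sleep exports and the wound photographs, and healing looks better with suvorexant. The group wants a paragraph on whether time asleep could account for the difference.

First I need to know whether these rats really slept equally. The floors detect stillness and regular breathing, so a rat lying awake on a sedating antihistamine can pass as asleep. That error varies by drug and survives vehicle subtraction.

I'll request EEG/EMG under all three treatments, at our doses and dosing time, and compare the drugs directly on total and NREM sleep. I'll accept a match only if the confidence intervals exclude differences that are substantial relative to the gain. Until then, my paragraph must keep longer sleep as a possible explanation.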